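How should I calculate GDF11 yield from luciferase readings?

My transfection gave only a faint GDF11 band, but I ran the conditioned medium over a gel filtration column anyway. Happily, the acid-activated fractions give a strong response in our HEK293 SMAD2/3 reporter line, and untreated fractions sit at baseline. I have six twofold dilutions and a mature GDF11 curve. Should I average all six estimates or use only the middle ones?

Repeat the non-saturating dilutions with and without 100 nM GASP1, and count only what this GDF8/GDF11 antagonist removes. Your cells also respond to TGFβ and activins, and acid can bring out activity in medium from cells that never received your plasmid. Such activity can pass both your untreated control and your titration. Its source is unsettled, but it matters more when expression is as weak as yours.

Turn each reading into GDF11 equivalents, subtract the GASP1 value from its unblocked partner, and multiply by the dilution factor. Subtracting raw light units fails on a nonlinear curve. Average the results if they agree and GASP1 abolishes a similar dose of standard.

Alongside, carry an equal volume of empty-vector medium through the same purification. Give it, your sample and plain buffer an hour at pH 2.5 before neutralizing. This mock should roughly match whatever survives GASP1, and standard added to it should be recovered. If most of your signal survives, purify further.

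Finally, put unacidified material on reporters transfected the previous day with the protease TLL2. Look for signal that needs TLL2, disappears with GASP1 and is missing from the mock.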